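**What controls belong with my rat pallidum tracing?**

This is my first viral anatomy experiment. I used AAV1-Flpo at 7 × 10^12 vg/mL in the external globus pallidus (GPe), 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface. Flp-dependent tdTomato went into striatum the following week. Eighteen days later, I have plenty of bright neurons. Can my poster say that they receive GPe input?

They may well be mostly recipients. Someone will object that AAV1 goes backward too and that the striatal projection to GPe dwarfs the one you want. Even so, your setup appears to work predominantly transsynaptically. Not every lab finds that, so check it using the striatal compartments.

Stain for mu-opioid receptor. Wherever the reporter reached, count cells in each striosome and a same-sized patch of matrix beside it. Work out matrix/(matrix + striosome) for each rat.

You then need two benchmarks from additional animals. Put 5% FluoroGold at your GPe coordinates four or more days before perfusion, expecting a fraction around one half. Separately, fill GPe axons, whose boutons are about five times denser in matrix. Make sure those are VGAT-positive and lack VGluT1 and VGluT2, since stray motor cortical or thalamic labeling can mimic them.

If tdTomato resembles FluoroGold, suspect backward transport. If it swings strongly toward the boutons, and a constitutive reporter with that capsid can label striosomes, write "putative GPe recipients." Cell-by-cell proof takes optogenetic recording, preferably with cesium chloride internal, because potassium chloride can miss many responses.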